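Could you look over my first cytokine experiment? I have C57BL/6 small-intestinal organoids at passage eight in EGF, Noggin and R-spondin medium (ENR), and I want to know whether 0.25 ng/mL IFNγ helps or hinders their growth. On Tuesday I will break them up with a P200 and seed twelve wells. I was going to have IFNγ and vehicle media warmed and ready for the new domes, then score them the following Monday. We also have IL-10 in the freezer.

Warm only plain ENR on Tuesday, and save the IFNγ for Wednesday. Passaging wounds the tissue, and even your low dose reduces establishment if it arrives immediately. After 90 minutes of recovery, it does not. Your schedule could therefore suggest poor growth when fragments simply failed to establish. Since the harm depends on wounding and cytokine acting together, a vehicle control will not account for it.

- **On Tuesday,** write down when you disrupt the cultures. Seed roughly 100 fragments per 30 µL Matrigel dome from a common suspension, let the domes set and add 500 µL of cytokine-free ENR.
- **On Wednesday,** at 24 hours for all wells, count the established organoids and start 0.25 ng/mL IFNγ or vehicle.
- **On Friday,** renew both media.
- **On Sunday,** go back to plain ENR. Continuing until Monday would make five days, which can deplete Lgr5-positive stem cells. Four days is a sensible cutoff, though its safety is unproven.
- **On Monday,** score number for establishment and survival, and area for growth.
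- **On the second Tuesday,** passage at equal ratios. Count that Friday, and calculate relative growth as treated count divided by vehicle count.

Treat this round as a pilot, because the timing comes from one laboratory and the mechanism is unknown. Give three wells each to delayed IFNγ, delayed vehicle, immediate IFNγ and immediate vehicle, ending the immediate treatments on Saturday. Divide viable organoids by fragments seeded. A drop restricted to immediate IFNγ shows how much injury-dependent toxicity your line has. A drop after delayed dosing too calls for a longer rest or a lower dose.

If counts stay level in complete ENR, you can look for growth support by omitting EGF and adding an EGF-neutralizing antibody. Alternatively, combine IFNγ with 10 ng/mL IL-10, which preserves stem cells, and include IL-10 alone. Delay that as well, since immediate IL-10 inflates establishment and does not rescue immediate IFNγ toxicity.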